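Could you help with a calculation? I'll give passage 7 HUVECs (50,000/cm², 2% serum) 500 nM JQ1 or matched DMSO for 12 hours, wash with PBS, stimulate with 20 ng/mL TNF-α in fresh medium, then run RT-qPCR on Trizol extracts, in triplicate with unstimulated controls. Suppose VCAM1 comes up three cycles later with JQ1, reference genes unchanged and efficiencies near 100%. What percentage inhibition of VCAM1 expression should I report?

The usual ΔΔCt calculation was built for samples with a stable reference transcript and a target that is measurable in both conditions and doubles each cycle. Your efficiencies and unchanged references cover most of that, and TNF-α induces VCAM1 so strongly in HUVECs that a three-cycle delay should leave it comfortably measurable.

One concern is that JQ1 affects transcription broadly and could lower the references too. However, their Ct values are unchanged, and at equal RNA input, even a hidden half-cycle normalisation error would only move the answer to roughly 82–91%.

JQ1 also binds reversibly, so washing it out before TNF-α may allow some recovery. That could make the effect smaller than with continuous exposure, but it doesn't alter the difference you measured. It just means you should describe the treatment as a pretreatment.

With ΔΔCt equal to 3, relative expression is 2⁻³, or 0.125, so report 87.5% inhibition (about 88%, an eightfold reduction) of VCAM1 mRNA in TNF-α-stimulated cells after JQ1 pretreatment, relative to stimulated DMSO controls. State the stimulation time, and calculate the interval on the ΔΔCt scale before converting it. If you want inhibition of the induced component specifically, subtract each group's unstimulated expression on the linear scale first, although with such a low baseline it should barely change the figure.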